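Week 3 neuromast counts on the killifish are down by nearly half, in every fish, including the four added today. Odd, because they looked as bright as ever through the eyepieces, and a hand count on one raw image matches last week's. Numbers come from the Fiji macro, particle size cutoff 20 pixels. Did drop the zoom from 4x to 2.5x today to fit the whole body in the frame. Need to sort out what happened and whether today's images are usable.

The zoom change almost certainly pushed neuromasts below the macro's size cutoff. Area scales with magnification squared, so at 2.5x each covers (2.5/4)², or 39%, of its former pixels. My 20 pixel cutoff is now rejecting anything that would have been under about 51 pixels at 4x. That fits the normal hand count and the low numbers in the new fish, so today's images should be usable.

1. I'll rerun the raw images with a cutoff of 8 pixels, scaling any upper area limit by 0.39 and any blur or background radii by 0.625.
2. Then I'll compare the outlines with hand counts on four or five fish, watching for noise counted as spots and close neighbours merging. If counts are still low, I'll check the intensity threshold and try watershed or Find Maxima.
3. I need to count the same body region as before, since the wider frame includes more fish.

If the macro still disagrees, I'll hand count this week's set, plus a few earlier images to confirm that the methods match. Reimaging is only necessary if neighbours can't be separated by eye.

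From next week I'll go back to 4x and take overlapping frames for the whole body. I'll also calibrate with a stage micrometer, set the cutoff in µm² and put the zoom in each filename.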